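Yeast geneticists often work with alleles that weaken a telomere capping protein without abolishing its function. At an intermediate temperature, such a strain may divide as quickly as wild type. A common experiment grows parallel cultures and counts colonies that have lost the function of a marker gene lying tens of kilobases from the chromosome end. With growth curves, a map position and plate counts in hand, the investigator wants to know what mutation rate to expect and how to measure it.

Base the expectation on the marker's distance from the telomere, even when growth is normal. Growth describes the majority of cells, whereas mutations can come mainly from a minority with long stretches of single-stranded DNA. If a fraction p of surviving divisions exposes the marker and exposure raises mutability h-fold, the rate rises by about 1 + p(h − 1). Exposure in one division per hundred is enough to quadruple it when h is 300.

As a starting guide, expect roughly sevenfold near 30 kb, fourfold near 50 kb, twofold near 70 kb and no increase from about 90 kb. This guide rests on one allele and arm, and does not apply under fully permissive conditions. Establish your own gradient as follows.

1. Examine Ddc1 foci for evidence of uncapping.
2. Remove native CAN1 and reinsert it at several distances, including one beyond 90 kb, in mutant and wild type.
3. Maintain strains at 23°C. Grow twelve or more cultures each at the semi-permissive temperature, then select at 23°C. Use more for effects of twofold or less.
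4. Obtain the rate from μ = f/ln(Nμ), where f is mutant frequency and N is final cell number. Compare medians and their 95% confidence intervals.
5. Where no essential gene lies between reporter and telomere, add linked ADE2. Resistant colonies on low adenine are white after mutation and red after arm loss.
6. Verify the mechanism. Deleting REV3 should abolish the excess, and about 45 J/m² of ultraviolet light should give double mutants in linked reporters specifically in the capping mutant, with changes at pyrimidines of the unresected strand.

Inspect the region for inverted repeats as well. Copies of about 300 bp can fold back and cause rearrangements even when 30 kb apart, and close pairs need only about three-quarters identity.

The resulting gradient shows how far resection reaches in survivors, including rare tracts that bulk DNA assays miss. It does not give the typical tract length.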